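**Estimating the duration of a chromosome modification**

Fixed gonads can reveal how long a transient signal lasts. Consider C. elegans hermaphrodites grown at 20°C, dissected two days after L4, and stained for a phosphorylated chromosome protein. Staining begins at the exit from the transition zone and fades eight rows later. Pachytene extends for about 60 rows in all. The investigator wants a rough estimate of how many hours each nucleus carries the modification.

The stained zone lies at the very beginning of pachytene, with more than 50 rows still ahead of it. Its location matters because the customary conversion of one row per hour is a fair approximation in early prophase and a poor one later.

Within about 20 rows of the end of pachytene, nuclei slow to around 0.8 rows per hour, and within 12 rows to around 0.57. A signal spanning those regions lasts roughly one and a half times as long as its row count suggests, and must be timed by dividing each segment by its local speed.

No part of this signal reaches those regions, so the ordinary conversion applies. Count the rows from first to last staining in several gonads, average the counts, and allow an hour for each. Eight rows gives about eight hours. Using the early-prophase speed of about 1.2 rows per hour would give nearly seven, a difference comparable to misjudging a fading boundary by one row. Report a duration of roughly eight hours, stating the assumed rate, age and temperature.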